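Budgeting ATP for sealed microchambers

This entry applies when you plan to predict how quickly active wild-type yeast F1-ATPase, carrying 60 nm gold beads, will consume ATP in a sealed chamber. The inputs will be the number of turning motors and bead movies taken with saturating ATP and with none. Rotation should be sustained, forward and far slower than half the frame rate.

Base the budget on power spectra. In this system, angle timing of hand-picked circles yields a maximum speed about 20% lower, which makes the predicted supply last about 25% longer.

1. Track all beads, because many rotors look like blobs. Remove pairs and jumping tracks.
2. Compute the two-sided spectrum of x + iy to separate forward power F from reverse power R. Angle counting loses turns on blobs.
3. Calculate sum(F − R)/sum(F + R) up to half the frame rate. Exclude drift by starting at 10 Hz or 5% of typical speed, whichever is lower.
4. Exclude pauses by keeping each bead's longest stretch above one-third of its top speed.
5. Fit a Gaussian to F − R, whose center gives speed. To reject doubtful rotors, initially require 80% area coverage and scores of 0.15 overall and 0.2 while spinning.
6. Adjust the score thresholds using no-ATP and reverse detections, which reveal false positives.
7. Each turn consumes three ATP, so budget 3 × mean revolutions per second × turning motors, in molecules per second.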